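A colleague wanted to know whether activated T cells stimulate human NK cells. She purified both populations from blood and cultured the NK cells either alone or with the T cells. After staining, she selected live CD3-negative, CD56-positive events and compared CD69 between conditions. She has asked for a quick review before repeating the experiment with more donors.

The NK definition should change before she repeats this. NK cells can acquire CD3 from activated T cells and stain dimly for CD4. Excluding CD3-positive events may remove anywhere from several percent to two-fifths of them, probably those that made contact, so CD69 induction is likely understated. She should label the purified NK cells with CFSE before mixing, then analyse live, single, CFSE-positive cells in every condition, confirming CD56 and keeping CD3-positive and CD4-dim events. The activation bias is inferred, so she should compare CD69 with and without her original exclusion.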